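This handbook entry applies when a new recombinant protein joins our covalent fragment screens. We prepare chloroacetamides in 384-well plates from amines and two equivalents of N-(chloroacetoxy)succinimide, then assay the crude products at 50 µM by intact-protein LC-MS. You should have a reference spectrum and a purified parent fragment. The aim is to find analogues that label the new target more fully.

1. Test the protein before quenching any plate. Hydroxylamine removes excess ester but can also abolish the protein signal. Run the complete assay with DMSO, hydroxylamine only, and quenched and unquenched reactions lacking amine.
2. Repeat this for every target, construct and buffer, because no universally safe dose is known. Homology is unreliable: OTUD7B can be sensitive where OTUD7A is tolerant.
3. Record absolute intensity alongside adduct masses, since normalised spectra can hide a collapse in signal.
4. Where intensity is preserved, quench an aliquot immediately before use at the tested dose. This leaves the stock available for sensitive targets.
5. Where intensity falls, skip the quench if the unquenched blank remains mostly unmodified. If +76 Da additions dominate, reduce the ester or purify, because acylation will obscure hits.
6. Put reagent-only wells on every plate to show the actual background.
7. Require the expected single adduct, above the parent's level at 50 µM. Reject repeated labelling, which suggests indiscriminate reaction.
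8. Confirm with purified material, since crude wells contain other reactive species.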